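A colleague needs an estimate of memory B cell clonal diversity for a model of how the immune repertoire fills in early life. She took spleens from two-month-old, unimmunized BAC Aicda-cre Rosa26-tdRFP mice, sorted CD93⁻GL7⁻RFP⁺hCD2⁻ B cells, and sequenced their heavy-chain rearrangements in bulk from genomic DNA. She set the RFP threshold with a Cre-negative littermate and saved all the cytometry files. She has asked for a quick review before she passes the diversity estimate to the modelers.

Most people would do as she did and treat each distinct rearrangement in that tube as a memory clone. The difficulty is that low Aicda expression during development can label B cells that never go on to meet antigen. Once mature, they pass her CD93 gate, and they may be the majority. Nearly every one has a unique rearrangement, so they could greatly inflate diversity. Her littermate has no Cre and cannot reveal them.

She should hold the estimate and reopen the files, because this effect is not seen equally in all laboratories. For each spleen, she should calculate the RFP⁺ fraction of T2 cells divided by the RFP⁺ fraction of mature non-germinal-center cells. With unchanging labeling and equal survival, that is roughly the share of her sample attributable to development. It cannot identify which sequences to delete, so a substantial ratio calls for a new sort with independent criteria for memory.

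1. She should start from live CD19⁺B220⁺CD138⁻ singlets, dumping CD3⁺ cells because T cells can also be red.
2. Successive CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻ gates will give her a parent population.
3. The decisive change is to collect only its IgM⁻IgD⁻ cells as switched memory, preferably verifying IgG or IgA.
4. IgM⁺ cells can form a separate library if she removes marginal zone cells and requires CD73, CD80 or PD-L2.
5. Low yield should be met by pooling, with diversity then reported per pool. Immunizing and sorting with an antigen probe at least four weeks later also works, but changes her question.
6. She should sequence JH4 introns alongside unlabeled naive and germinal center controls and compare the proportions carrying mutations. A raised average can come from a small minority, and even the proportion demonstrates only enrichment.

The modelers should be told that marker-negative memory is absent. Each additional age they request needs its own background measurement, as would another reporter or driver.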